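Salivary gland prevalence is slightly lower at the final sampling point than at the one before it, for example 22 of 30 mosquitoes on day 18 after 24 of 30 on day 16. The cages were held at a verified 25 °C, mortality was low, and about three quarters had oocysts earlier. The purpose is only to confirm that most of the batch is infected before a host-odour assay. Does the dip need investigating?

No, the dip doesn't need investigating. The difference between 80% and 73% is just two mosquitoes, and samples of 30 routinely vary by that much (Fisher's exact test gives a p value of about 0.76). Both figures also match your earlier oocyst prevalence, and the steady temperature and low mortality give no cause for concern.

Taken together, the two days give 46 of 60 positive, or 77%, with a 95% confidence interval of roughly 65 to 86%. That confirms that most of the batch is infected, so I'd save the remaining mosquitoes for the odour assay and run it in the next few days, before age starts to affect flight and responsiveness. Use controls of the same age that were fed uninfected blood, give both groups the same sugar deprivation, and alternate them through the session during their normal active period.

Bear in mind that about one in four of the exposed mosquitoes will have no gland sporozoites, which could dilute a behavioural difference. If you can, collect responders and nonresponders separately and freeze them in individual tubes afterwards. Head and thorax qPCR or CSP ELISA can then link behaviour to each mosquito's infection status if you need it.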